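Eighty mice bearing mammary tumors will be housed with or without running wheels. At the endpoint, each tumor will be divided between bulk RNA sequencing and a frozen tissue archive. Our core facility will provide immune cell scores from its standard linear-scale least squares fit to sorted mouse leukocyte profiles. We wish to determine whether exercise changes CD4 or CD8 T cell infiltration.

Before comparing groups, we will correlate CD4 and CD8 scores across tumors. Genes extreme only in tumors escape reference trimming and can dominate squared error, raising one subset at the other's expense. If r ≤ -0.3, we will take each tumor's top-expressed signature gene, eliminate their union from all samples and references, and refit, repeating until r exceeds -0.3. We will pool subsets only if this fails or depletes their markers. Eliminated genes and both correlations will be reported. Because this heuristic cannot validate itself, we will stain archived tissue, retaining any inverse relationship it confirms.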